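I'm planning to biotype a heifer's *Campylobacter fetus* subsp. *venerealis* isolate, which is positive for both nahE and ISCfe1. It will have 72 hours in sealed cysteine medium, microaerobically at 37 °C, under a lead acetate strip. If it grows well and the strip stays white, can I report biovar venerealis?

You would be judging what something can do from what it has done by a cutoff, and that confuses lateness with failure. An enzyme refolded with a chaperone can similarly seem inactive early in an assay, because the chaperone holds up assembly of perfectly usable subunits.

Your strip is that early measurement. A slow H₂S producer, properly biovar intermedius, would receive the wrong name, and good growth is no protection.

So no, you couldn't yet. Around a fifth of intermedius isolates leave the strip white at 72 hours. Report the infection with the biovar pending, and look again at five days, alongside an uninoculated control. Most slow producers show by then. If yours stays negative, use L-cysteine transporter PCR (714 bp for intermedius, 310 bp for venerealis), or, lacking that, report only presumptive venerealis.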